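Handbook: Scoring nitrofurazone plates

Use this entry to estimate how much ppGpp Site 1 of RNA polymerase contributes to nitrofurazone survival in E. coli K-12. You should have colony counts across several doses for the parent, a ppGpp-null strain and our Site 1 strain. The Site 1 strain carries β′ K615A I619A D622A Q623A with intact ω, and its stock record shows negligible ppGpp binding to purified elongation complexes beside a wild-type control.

1. Read the stock record, because survival measures a site's contribution only when the site is disabled. The traditional allele, β′ R362A R417A K615A with ωΔ2–5, spares most of the guanine pocket and can understate that contribution. Our strain lacks guanine recognition, and its binding loss is documented. Score the plates as usual, with no further construction or titration.

2. Divide each dilution-corrected count by the same culture's untreated count. This removes differences in starting density.

3. Plot log survival against dose, showing the spread among independent cultures. A single dose can hide differences by killing too few cells or too many.

4. Mark empty plates as below detection, since they give only an upper bound on survival.

5. Take the mutant's position at face value. A curve near the ppGpp-null curve suggests that Site 1 supplies most of the protection, while one near the parent indicates a small contribution.

6. Include the usual control of the mutation in the ppGpp-null background. Added sensitivity would reveal a polymerase defect independent of ppGpp.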